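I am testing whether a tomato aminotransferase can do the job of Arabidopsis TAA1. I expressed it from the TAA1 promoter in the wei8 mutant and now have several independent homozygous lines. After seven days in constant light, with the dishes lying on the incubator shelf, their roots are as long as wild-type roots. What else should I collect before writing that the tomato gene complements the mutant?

Root defects in wei8 depend strongly on plate orientation and light history. Under your conditions, even an inactive transgene would appear to complement. Sow your lines beside wild type and untransformed wei8, stratify, and induce germination with light. Then grow them vertically for three days in darkness and four in continuous light. Score meristem degeneration and divide each root's downward reach by its length. Rescue means organized tips and ratios approaching wild type. Support for this assay is limited, so first verify that untransformed wei8 wanders and degenerates. If it does not, vary orientation and lighting until the controls separate.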